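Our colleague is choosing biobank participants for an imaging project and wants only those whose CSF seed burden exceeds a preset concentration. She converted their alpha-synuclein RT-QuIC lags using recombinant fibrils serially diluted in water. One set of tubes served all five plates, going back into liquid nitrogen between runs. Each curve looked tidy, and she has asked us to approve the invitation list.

Hold the invitations, because eligible people may be missing. Fibrils frozen in water can seed faster after one thaw and faster still after five, especially when dilute. Her curves could therefore understate burden increasingly on later plates. Fibrils diluted in CSF appear unaffected by such cycling.

She should rerun against standards newly prepared in seed-negative CSF. That fluid can itself hasten or delay seeding, depending on the laboratory, so she should compare identical spikes in several negative donors with water. Treat burdens as estimates, and flag anyone whose eligibility changes within that donor spread.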